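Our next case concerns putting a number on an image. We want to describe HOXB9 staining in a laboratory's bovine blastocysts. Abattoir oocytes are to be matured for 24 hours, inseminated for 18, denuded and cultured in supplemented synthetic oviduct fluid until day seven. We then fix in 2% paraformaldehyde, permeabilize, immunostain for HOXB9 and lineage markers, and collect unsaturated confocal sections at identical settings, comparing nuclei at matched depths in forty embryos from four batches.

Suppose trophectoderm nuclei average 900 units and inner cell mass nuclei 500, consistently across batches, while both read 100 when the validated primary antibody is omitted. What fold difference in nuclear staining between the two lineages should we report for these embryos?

Let's follow the signal from the embryo to the number. HOXB9 is first made during a week in artificial medium, which could give a different pattern from development in the cow. But we are describing this laboratory's cultured blastocysts, so even a large culture effect would be part of what we set out to measure. It would matter only if we extended the claim to embryos grown in vivo.

Next we fix the protein, permeabilize and send in antibodies. Both lineages share every solution, but the inner cell mass lies behind the trophectoderm, so could antibody be left behind on the way? To explain the whole difference, inner nuclei would have to be labelled at half the efficiency, consistently across four batches. That is unlikely in a permeabilized cluster only a few cells thick. Our images also offer a check, since poor access would make staining fade from the edge of the inner cell mass to its centre.

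The emitted light then has to get out. Some is scattered, but we compare nuclei at matched depths, with identical settings and no saturation, so those losses should be similar and divide out.

Finally, the detector records that light together with autofluorescence, nonspecific secondary binding and its own offset. These contribute 100 units in both lineages, and because they are added, they do not divide out. Subtracting them leaves 800 units in trophectoderm and 400 in the inner cell mass, whereas the raw ratio of 1.8 would understate the contrast.

We should report 2.0-fold higher background-corrected nuclear HOXB9 staining in trophectoderm than in the inner cell mass of these day-seven, in vitro produced blastocysts.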